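A hasty reader, seeing that an antibody never inhibits a viral strain by 50%, would call it inactive against that strain. Yet some HIV antibodies level off at partial inhibition on many strains. The halfway rule records all this real activity as resistance, whereas a lower cutoff, checked against control antibodies, recovers it.

In general, a pass mark suited to strong responses makes weak ones look absent.

**Exercise**

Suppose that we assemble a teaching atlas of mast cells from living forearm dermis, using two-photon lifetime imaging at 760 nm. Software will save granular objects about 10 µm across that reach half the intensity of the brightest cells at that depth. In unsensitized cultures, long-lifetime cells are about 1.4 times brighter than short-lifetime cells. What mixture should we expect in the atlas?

**Solution**

The half-intensity rule, like the inhibition cutoff, rejects weak positives before anyone examines them. The culture figures suggest that both groups would pass, but they don't apply in skin. There, for unknown reasons, the order reverses, and short-lifetime cells are about 2.5 to 2.7 times brighter.

A typical long-lifetime cell thus reaches only about 40% of a bright neighbour's signal, and fails as a partly inhibited strain does. Expect an atlas that overrepresents short lifetimes.

To make it representative, measure faint, round cells in collagen gaps, and put the threshold below the long-lifetime group's intensity but above background. Give that group nearly three times the exposure that bright cells need, at unchanged safe power, and check shape and granularity before saving each cell.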